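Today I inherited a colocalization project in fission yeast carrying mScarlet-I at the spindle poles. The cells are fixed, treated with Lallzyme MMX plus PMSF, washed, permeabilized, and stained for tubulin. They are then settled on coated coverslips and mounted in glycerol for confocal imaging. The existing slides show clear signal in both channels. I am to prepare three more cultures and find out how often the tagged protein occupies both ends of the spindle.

Seeing PMSF alongside Lallzyme makes me stop for a moment. That pairing can cause trouble when cells must swell in a gel after minimal proteinase K treatment. The wall preparation carries some protease, which seems to help loosen the fixed interior, so inhibiting it can make expansion fail.

These cells, though, go onto coverslips at their native size. Nothing has to pull apart. I only need the wall opened enough to admit antibodies, and PMSF does not block the enzymes that cleave its polysaccharides. Keeping proteins intact suits this job, so I'll follow the protocol as written.

I'll add the PMSF fresh, since it decays in water, and process the three cultures together. An untagged strain and a sample without primary antibody will give me background levels. Then I'll collect stacks through whole cells at fixed settings, choose spindles from the tubulin channel alone, and score each for signal at zero, one or two ends. I'll report the fractions for each culture.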